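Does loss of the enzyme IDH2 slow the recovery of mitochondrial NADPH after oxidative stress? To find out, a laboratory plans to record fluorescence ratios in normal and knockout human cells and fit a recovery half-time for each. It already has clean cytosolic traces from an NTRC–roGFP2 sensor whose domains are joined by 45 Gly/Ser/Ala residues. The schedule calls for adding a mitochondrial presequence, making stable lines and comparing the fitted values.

Those half-times could end up describing the cytosol. With its 45-residue linker, this sensor can stay outside mitochondria despite carrying a presequence. Before making stable lines, shorten the linker to 30 residues, which permits mitochondrial accumulation and preserves the NADPH response. The ordinary cytochrome c oxidase subunit 8 presequence is enough, and a stronger one is an untested remedy. Because the supporting evidence is only qualitative, image both lengths with that presequence against a mitochondrial marker. Fit recovery curves only from a variant that both localizes and responds.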